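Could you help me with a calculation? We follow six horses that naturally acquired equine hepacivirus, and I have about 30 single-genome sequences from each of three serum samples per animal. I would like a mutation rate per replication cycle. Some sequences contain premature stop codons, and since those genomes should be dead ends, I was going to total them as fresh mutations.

That total could inflate your rate, because defective genomes can persist, probably by borrowing proteins from intact neighbours.

First, screen for host editing, seen as excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. Analyse any such hotspots separately, merging their repeats only with evidence of common descent.

Elsewhere, pool each horse's three samples and count each combination of position and substitution once, unless it clearly arose in separate founder lineages. Chance matches are negligible at your depth. Sum across horses to get N, then calculate 3N/T, where T totals the possible stop-creating substitutions in every sequenced genome.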